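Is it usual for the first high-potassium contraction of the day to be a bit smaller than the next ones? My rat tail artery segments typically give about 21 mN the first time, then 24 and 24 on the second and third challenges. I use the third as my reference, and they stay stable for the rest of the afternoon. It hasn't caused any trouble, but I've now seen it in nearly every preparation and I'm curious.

Yes, that is entirely usual. The first contraction is often smaller because the tissue is still recovering from dissection, cold buffer and mounting. Ion gradients and calcium handling are probably still settling, and the first activation also helps seat the segment on the wires. This is why most protocols include two or three wake-up challenges.

Your 21, 24 and 24 mN pattern is just what you want. A common rule is to proceed once two successive responses agree within about 10%, so the third is a sound reference and there is nothing to change. If an occasional segment is still climbing at the third challenge, simply wash, rest it for five to ten minutes and give it a fourth.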